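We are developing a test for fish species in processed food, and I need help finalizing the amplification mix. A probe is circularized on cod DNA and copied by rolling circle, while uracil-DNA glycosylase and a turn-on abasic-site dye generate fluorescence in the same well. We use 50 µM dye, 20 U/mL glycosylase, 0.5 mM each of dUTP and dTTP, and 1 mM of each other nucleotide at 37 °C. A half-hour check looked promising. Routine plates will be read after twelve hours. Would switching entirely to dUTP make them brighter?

For a twelve-hour reading, you probably need far less dUTP, around 1%. High fractions create sites quickly and lead for roughly 100 minutes, but fractions below about 2% tend to be brighter after long incubation. Another half-hour check would steer you the wrong way.

1. Commit to twelve hours as the time at which you judge every condition. This matters more than anything else in the plan.

2. Define f = dUTP/(dUTP + dTTP) and prepare 0, 0.5, 1, 2, 10, 50 and 100%. That means 0, 5, 10, 20, 100, 500 and 1,000 µM dUTP, with dTTP bringing each total to 1 mM. Keep the circle input and other ingredients identical.

3. Check the dye supply. Possible sites equal about f times the dUTP plus dTTP consumed. If the whole 1 mM is used, sites outnumber your 50 µM dye above 5%, and your present mix could create ten times more sites than you can label. This is only a stoichiometric guide.

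4. Record fluorescence throughout the twelve hours at 37 °C. Subtract the dUTP-free trace and rank the final values.

5. Inspect the curves for high fractions that level off while low fractions keep rising. Note any crossing, since it matters if you later shorten the assay.

6. If 0.5% is brightest, add lower fractions such as 0.1 and 0.25%. Replicate the best condition and its neighbors for the full duration.

The likely explanation is that closely spaced dyes quench each other and destabilize the duplex that makes them bright. This is unproven, and dye exhaustion or slower synthesis may contribute. Both 1% and 100 minutes rest on narrow evidence, so measure the gain over your current mix yourself. Titrate again whenever you change the probe, enzyme, dye or nucleotide concentration.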